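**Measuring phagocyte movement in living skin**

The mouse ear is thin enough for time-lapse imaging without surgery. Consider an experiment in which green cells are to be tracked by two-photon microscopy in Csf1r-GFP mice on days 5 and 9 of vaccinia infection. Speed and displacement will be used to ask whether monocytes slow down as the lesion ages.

Green tracks cannot all be assigned to monocytes. With one or more vaccinia strains, Ly6C+Ly6G+ cells also express this reporter and become the largest green population after day 7. A change in average speed could therefore reflect a change in which cells are tracked.

Stain matched ear digests for Ly6C and Ly6G on both days, and count the subsets separately among live GFP+CD11b+ cells. If Ly6G+ cells are common, report the movies as GFP+ cell movement, and reserve monocyte speeds for tracks identified with a second, subset-distinguishing label.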